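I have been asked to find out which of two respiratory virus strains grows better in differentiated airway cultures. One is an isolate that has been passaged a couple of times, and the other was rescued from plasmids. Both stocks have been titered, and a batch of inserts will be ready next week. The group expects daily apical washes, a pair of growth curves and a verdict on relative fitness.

Ordinarily I would infect at a multiplicity of infection (MOI) of 0.01, but that is not reliably low enough to remove stock effects. Passaged stocks can carry defective interfering particles, which escape titration and suppress growth more as the inoculum rises. I will therefore run both strains at 0.001, 0.01 and 0.1, naming 0.001 as primary beforehand. If the isolate keeps pace there and trails only at higher doses, its stock is probably responsible. A gap throughout supports a strain difference. Evidence for 0.001 is thin, so I will check any suspect deficit with an independent stock.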